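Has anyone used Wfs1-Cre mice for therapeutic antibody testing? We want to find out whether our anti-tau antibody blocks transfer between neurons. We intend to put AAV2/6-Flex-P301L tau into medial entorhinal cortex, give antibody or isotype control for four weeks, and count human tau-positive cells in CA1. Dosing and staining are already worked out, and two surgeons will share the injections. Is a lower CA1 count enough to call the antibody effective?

Have both surgeons target DV −3.3 mm at AP −4.85 and ML +3.45 mm, verify every placement, and count the dentate gyrus alongside CA1. That site gives CA1-selective spread. At DV −3.7 mm, the same mouse line gives dentate spread and weaker CA1 labeling. If you trust the driver and count only CA1, a needle sitting 0.4 mm too low can look like a working antibody.

Before dosing anything, have each surgeon inject a Cre-dependent reporter at both depths. Stain for Wfs1 and reelin, and look for terminals in CA1 stratum lacunosum versus the dentate molecular layer. This matters because the evidence is slim, indicating which way spread shifts but not by how much.

For the main experiment, use 700 nl at about 3 × 10^11 genome copies per ml, and balance treatments across surgeons. Another volume, serotype or mouse age needs fresh calibration.

At four weeks, locate each injection's center and ventral edge. Assign it to the dorsal or ventral class with treatment and hippocampal staining concealed, and compare antibody with control only within a class.

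Take a sagittal series covering roughly 0.9 to 3.2 mm lateral. Score a soma as positive when its human tau signal reaches twice that of negative neurons in that image. Divide counts by subfield area, then calculate CA1 density minus dentate density per animal. Controls should be positive with dorsal placement and may be negative with ventral placement. Report both densities too, since a drop in CA1 with a rise in the dentate should send you back to the injection maps.

Lastly, establish that you are measuring transfer. In extra mice taken at one week, tau should be mostly entorhinal. CA1 expresses Wfs1 itself, so use in situ hybridization to identify cells making their own transgene RNA. Dentate neurons lack Wfs1, which makes somatic tau there evidence for transfer.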